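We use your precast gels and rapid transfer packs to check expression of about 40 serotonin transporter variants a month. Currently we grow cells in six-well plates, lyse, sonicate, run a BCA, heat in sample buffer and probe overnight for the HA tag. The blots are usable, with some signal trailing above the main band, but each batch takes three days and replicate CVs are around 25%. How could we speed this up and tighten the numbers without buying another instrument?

I'd move to smaller wells, replace sonication with a nuclease and stop heating the samples. SERT aggregates readily, which could explain both the trailing and some of the scatter. With a shorter antibody step, harvest to image should fit into one day.

1. Grow cells in 24-well plates, with three wells per variant. If transfecting transiently, use a reagent master mix and DNA preparations of matched concentration and quality.
2. Wash once and shake for 15 minutes in 75 µL of cold Tris-buffered saline containing 1% Triton X-100, 2 mM magnesium chloride, EDTA-free protease inhibitors and about 50 U/mL Benzonase.
3. Add reducing sample buffer and leave at room temperature for 30 minutes, or at 37 °C for 15 minutes if that gives the same pattern. Even 65 °C may cause aggregation.
4. Skip the BCA and load equal volumes, starting around 10 µL. Confirm linearity once with a dilution series, and put the same wild-type reference lysate in two lanes of every gel.
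5. Transfer as usual and normalize to total protein, using stain-free imaging if your gels and imager support it, or Ponceau otherwise.
6. Block for 30 minutes and probe for an hour at room temperature with HRP-conjugated anti-HA, which removes the overnight and secondary incubations.

Before switching, compare both workflows using wild type and a few variants, including a weak expresser. Split one lysate between your current temperature, 37 °C and room temperature as well. Upper signal that grows with heat at the expense of lower bands is probably aggregate, even if it forms a neat band resembling a mature glycoform. If trailing persists without heating, try PNGase F beside a mock digest: collapse into a sharper monomer band indicates normal glycosylation, which belongs in your measurement. Then quantify mature and immature forms separately where they resolve, since their ratio flags trafficking defects.

To locate any remaining scatter, compare three lanes of one lysate with three independent wells. If the wells dominate, work on seeding and transfection, or normalize to a cotransfected reporter. A CV of 10 to 15% is a reasonable target.

If you only need total expression, a hand-spotted dot blot is faster still. Validate it against Westerns with an untransfected control, then reserve gels for the interesting variants.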